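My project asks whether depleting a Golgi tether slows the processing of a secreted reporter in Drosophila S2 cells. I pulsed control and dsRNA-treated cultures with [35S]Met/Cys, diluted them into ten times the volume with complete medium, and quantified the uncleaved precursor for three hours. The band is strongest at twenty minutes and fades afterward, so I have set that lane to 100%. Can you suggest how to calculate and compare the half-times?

A precursor that gains signal during the chase may still be getting labeled. That would conceal early processing, and calling the peak 100% cannot recover what was cleaved before it. Some procyclic trypanosome lines behave this way after dilution, but the explanation needs confirming in your S2 cells.

Repeat the first half hour in both cultures, with and without cycloheximide, starting with 10–100 µg/mL final. The drug belongs in the prewarmed medium before you dilute. Chill a sample immediately, then others at 5, 10, 20 and 30 minutes. Total the precursor and its products across cells and medium.

If that total rises only without drug, use the smallest dose that holds it steady for both control and depleted cells. If it is already steady without drug, dilution is adequate, and you should check recovery in your original early lanes.

With a clean chase, normalize to time zero, fit three biological replicates to F(t) = exp(−kt), and compare ln(2)/k with confidence intervals. Check the late slopes with and without cycloheximide too, because a translation block could change transport.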